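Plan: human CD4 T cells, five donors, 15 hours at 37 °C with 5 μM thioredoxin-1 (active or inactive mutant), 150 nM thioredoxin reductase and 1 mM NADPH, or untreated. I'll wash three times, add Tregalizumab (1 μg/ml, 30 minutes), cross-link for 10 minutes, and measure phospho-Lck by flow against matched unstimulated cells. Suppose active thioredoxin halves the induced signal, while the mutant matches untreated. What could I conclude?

You could conclude that thioredoxin pretreatment reduces Tregalizumab-induced Lck phosphorylation by about half, and that this depends on its redox activity.

Could 15 hours in the mixture simply leave the cells unfit to respond? The mutant arm has the same protein load, reductase, NADPH and incubation, yet responds normally, so those conditions aren't responsible. Three washes leave very little enzyme to attack the stimulating or staining antibodies, and matched unstimulated cells account for shifts in baseline. General damage would have to come from thioredoxin catalysis itself. That is unlikely at 5 μM, since the protein acts mainly on accessible surface disulfides, and T cells tolerate mildly reducing culture conditions well.

Calculate stimulated minus unstimulated signal in live cells, and compare active with mutant within each donor, giving five pairs. Reduction of the labile disulfide in CD4 domain 2, the domain Tregalizumab recognises, is a plausible mechanism. Your readout establishes the loss of signalling, and attributing it specifically to weaker binding would take a binding measurement.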